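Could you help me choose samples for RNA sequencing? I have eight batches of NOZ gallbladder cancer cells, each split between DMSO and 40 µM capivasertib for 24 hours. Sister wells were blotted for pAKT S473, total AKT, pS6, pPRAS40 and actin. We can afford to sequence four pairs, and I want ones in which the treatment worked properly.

Choose randomly among pairs with even actin in which the drug reduced both pS6/actin and pPRAS40/actin. Keep pairs with weaker total AKT eligible, because a day of capivasertib at this dose can lower the protein itself. Insisting on matching AKT bands could fill your sequencing run with weakly treated cells. Unchanged AKT is acceptable too.

Before selecting, fix your cutoffs and the expected pAKT direction from about three pilot experiments. Capivasertib usually raises pAKT while blocking the kinase, although ATP-competitive inhibitors can lower it in some settings.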